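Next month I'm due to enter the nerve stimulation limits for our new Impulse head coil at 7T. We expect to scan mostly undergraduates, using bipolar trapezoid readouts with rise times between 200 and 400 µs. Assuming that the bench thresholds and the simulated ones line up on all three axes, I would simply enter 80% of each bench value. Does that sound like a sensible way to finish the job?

That margin is too small for x. On this coil, people in the scanner feel left-right switching in the nose and forehead at around 60% of the bench amplitude at 300 µs. Only y and z roughly follow the bench. Test undergraduates in the scanner, fully inserted, with the glabella checked against isocenter on images. At each rise time, step up by 20 mT/m until they feel it, then refine by 2 mT/m. Enter an x limit below their median. Should that slow your readouts too much, position heads 2 cm footward to recover about 40 mT/m.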